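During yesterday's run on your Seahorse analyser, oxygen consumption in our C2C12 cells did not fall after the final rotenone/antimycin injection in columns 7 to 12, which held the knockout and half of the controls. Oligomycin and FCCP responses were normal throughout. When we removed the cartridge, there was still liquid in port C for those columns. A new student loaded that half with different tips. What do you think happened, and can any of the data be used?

Port C almost certainly failed to inject in those columns, so the cells got little or no rotenone/antimycin. The leftover liquid is good evidence, and the normal oligomycin and FCCP responses suggest the cells and sensors were fine. Since the failure follows the half loaded differently, I'd suspect the tips or technique. The ports empty by air pressure, and bubbles, liquid stuck on the walls or unequal volumes can stop them firing. The controls in those columns failed too, so this isn't a knockout phenotype.

Much of the run is usable. ATP-linked respiration (baseline minus oligomycin) and spare capacity (FCCP minus baseline, as an absolute difference) are both valid, because non-mitochondrial respiration cancels out. The OCR and ECAR traces before the last injection are also fine. Compare the knockout primarily with the controls in columns 7 to 12, normalised to cell number or protein, and check that the two sets of controls agree up to that point.

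What you've lost is the non-mitochondrial baseline for those wells, and with it corrected basal and maximal respiration, proton leak and coupling efficiency. Export the raw rates and calculate by hand, because the automatic report will subtract the failed readings and give nonsense. You could borrow the baseline from columns 1 to 6 for a rough look, but I wouldn't publish that, as the knockout may differ and proton leak is very sensitive to the value.

Before repeating, have the student load dye into a spare cartridge with both tip types and run the injections. If only the different tips fail, you have your answer. If the same columns fail with both, the instrument's injection system needs checking, and if neither fails, loading technique or that cartridge is likeliest.

For the repeat, use the usual tips and loading guide, dispense in one smooth stroke, and fill every port C equally, including background wells (typically 25 µL). Spread both genotypes across the plate so that one mishap can't take out a whole group.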